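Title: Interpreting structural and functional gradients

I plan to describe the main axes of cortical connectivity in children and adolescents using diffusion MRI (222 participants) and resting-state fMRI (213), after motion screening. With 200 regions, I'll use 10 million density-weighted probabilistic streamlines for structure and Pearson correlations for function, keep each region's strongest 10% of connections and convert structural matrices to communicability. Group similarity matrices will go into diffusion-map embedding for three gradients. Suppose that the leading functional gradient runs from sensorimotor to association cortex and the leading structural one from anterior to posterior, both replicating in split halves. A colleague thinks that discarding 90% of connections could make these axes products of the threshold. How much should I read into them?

For the threshold to create these axes, the discarded connections would have to carry a different dominant organisation from the retained ones. Split halves cannot test that, since both use the same cutoff, but the way the method works makes it unlikely.

Each region keeps about 20 connections, chosen by strength with no knowledge of any anatomical axis. In tractography, weights span orders of magnitude, so those connections usually carry most of the total weight, while the weak tail is rich in spurious streamlines. Communicability then adds indirect routes. In the functional data, the strongest correlations identify each region's network partners, and weaker ones largely reflect the same organisation. The leading gradients summarise thousands of retained connections, so another reasonable cutoff would mainly shift individual regions' scores and the variance explained.

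You can read these as the main group-level axes of your connectivity data. Functional profiles vary chiefly from sensorimotor to association cortex, and structural profiles chiefly from anterior to posterior, as fits largely local wiring in an elongated brain.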